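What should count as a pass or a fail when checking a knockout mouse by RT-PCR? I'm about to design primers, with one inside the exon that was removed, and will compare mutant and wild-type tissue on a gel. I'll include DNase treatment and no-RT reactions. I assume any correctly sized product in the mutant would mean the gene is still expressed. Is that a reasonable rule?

The usual rule treats a band with a clean no-RT control as surviving transcript, but that control cannot tell you which locus made the RNA. True mouse Rap1a knockouts give just such a band. It comes from two transcribed retrocopies, spliced mRNAs that became DNA inserts elsewhere in the genome and still hold the primer sites. DNase spares their RNA, and junction-spanning primers amplify it too.

Nobody has established how often other genes are affected, but looking is cheap. Here is how I would proceed.

1. While designing primers, use your gene's spliced mRNA to search genome assemblies. Look for hits in which the exons run together without the parent's introns. Try more than the reference, since a transcribed copy can be missing from it and from expression databases.
2. Align any hits with your gene and list the differences. Make sure your amplicon includes some of them between the primers.
3. Run both genotypes with no-RT controls and a housekeeping reaction. If the mutant lane is blank and the positive controls work, the assay has passed, since a copy could only have added signal.
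4. If the mutant gives a band and its no-RT control is empty, sequence that band alongside the wild-type product. This is the step that keeps you from discarding good mice, so do it even if your search found nothing. Where peaks overlap, clone the product and sequence individual clones. Digestion with an enzyme that cuts only the parent is an alternative, with undigested and pure parental controls.
5. Compare the reads with the parent and the candidate loci at the distinguishing positions.

If the mutant product has parental bases, track down contamination, a wrong genotype or an incomplete deletion. If it has only variants matching an intronless locus, assign it to that retrocopy and keep your knockout.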